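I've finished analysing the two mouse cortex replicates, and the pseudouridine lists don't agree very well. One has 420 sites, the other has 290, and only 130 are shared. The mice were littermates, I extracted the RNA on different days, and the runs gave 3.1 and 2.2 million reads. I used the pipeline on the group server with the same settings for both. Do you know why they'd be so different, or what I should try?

My best bet is that many sites are just missing a coverage or percentage cutoff in one replicate. At 2 to 3 million reads, most transcripts have thin coverage, and mRNA pseudouridine levels are often low, so lists can disagree even when the measurements agree. The shallower run giving fewer sites fits that.

Take all 580 sites and pull their coverage and modified counts from both unfiltered pileups. Keep those with at least 30 to 50 reads in each, and plot one replicate's percentage against the other's. If the unshared sites mostly drop out or sit near the cutoff, that's your answer. Call sites on the pooled data, then require support in each mouse.

If well-covered sites still disagree at low percentages, suspect false positives. Try requiring 10 to 20% modification and a stricter call probability, fixed for both samples, since modkit otherwise estimates a threshold for each. An unmodified IVT of cortex cDNA is the best way to remove systematic errors, which can be among the shared sites too. With RNA004 and Dorado, subtract the IVT's call rate for the same 9-mer, and don't require U-to-C mismatches, which are often weak at real sites. That may not hold everywhere, so if the pipeline has such a filter, check whether it drops known sites.

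If one run is shifted overall, compare the basecaller models in the BAM headers, as the same pipeline settings don't guarantee those match. Also compare read lengths, because a more degraded extraction loses 5′ coverage. I'd only sequence more if the sites you care about remain undercovered.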